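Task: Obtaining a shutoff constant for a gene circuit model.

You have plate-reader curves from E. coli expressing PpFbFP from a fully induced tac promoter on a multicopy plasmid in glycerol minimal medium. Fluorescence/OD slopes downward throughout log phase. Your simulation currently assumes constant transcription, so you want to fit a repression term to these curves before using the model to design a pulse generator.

A constant fitted to these curves could build repression into the model where none exists. Heavily expressed PpFbFP can fade per biomass in glycerol minimal medium under constant transcription. Protein breakdown contributes, and a limited flavin supply is suspected but unconfirmed.

Before fitting, put iLOV and YFP separately behind tac in the same vector and host. Run both beside the original strain in aerated glycerol medium, across the IPTG levels the model must cover. Subtract the fluorescence/OD of nonexpressing cells to get c. Within exponential growth, take μ as the time slope of ln(OD) and s as that of ln(c). Fit μ for every culture, since PpFbFP can slow growth considerably.

If YFP and iLOV stay level, leave the repression term out. If they fall together, fit the term to their net production, c(μ + s). Applying that formula to the old curves will not rescue them, because it accounts for dilution but cannot separate transcription from reporter loss. If iLOV and YFP disagree, blot equal biomass from three log-phase times before trusting any iLOV parameter.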